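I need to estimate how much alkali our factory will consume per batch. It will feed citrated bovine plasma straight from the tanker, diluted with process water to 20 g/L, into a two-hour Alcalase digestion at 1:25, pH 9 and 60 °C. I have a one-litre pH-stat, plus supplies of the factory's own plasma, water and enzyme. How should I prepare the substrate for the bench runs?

People usually fear that a laboratory enzyme will outperform the industrial grade, but you have the factory's own. Your plan does put a crude fluid into an enzyme reaction, where accompanying substances can suppress activity. In citrated plasma, small solutes reduce hydrolysis by a third or more, which misleads anyone asking what the proteins themselves can achieve.

For that to be an error, though, the intended answer must concern protein free of those solutes. Yours concerns plasma straight from the tanker. Whatever restrains the enzyme on your bench will also be in the factory vessel, and belongs in the estimate.

Simply measure the protein, dilute to 20 g/L with process water and run the factory recipe. Record the alkali needed to reach pH 9 and the amount needed to hold it for two hours. Add them, and scale to the batch volume, using the untreated plasma as it comes.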